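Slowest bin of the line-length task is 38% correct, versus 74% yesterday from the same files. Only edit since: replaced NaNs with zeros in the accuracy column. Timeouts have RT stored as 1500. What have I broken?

You have almost certainly turned the timeouts into errors. Yesterday their accuracy was NaN, so the mean skipped them. Now they count as zeros, and because their RT is stored as 1500, they all land in the slowest bin. A fall from 74% to 38% is what you would get if timeouts make up about 49% of that bin.

1. Confirm it by recalculating that bin's accuracy without the rows where RT is 1500, keeping the same bin edges. You should get 74% back. If you do not, some other trials probably had NaN accuracy too, such as invalid keypresses, so check which rows were missing in the original files.

2. Remove the replacement and reload the data. Do not convert all zeros back to NaN, because that would erase the real errors. If you overwrote the files and have no backup, restore NaN only on the timeout rows, identified by a missing response key or, failing that, an RT of exactly 1500.

3. Add an explicit timeout column and exclude those trials before binning or calculating RT summaries. The 1500 is a placeholder, so it may have been inflating your mean RTs even yesterday. If your bins are quantiles, their edges will now move and the slowest bin may no longer be exactly 74%, which is expected.

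4. Report accuracy among answered trials, with the timeout rate alongside it for each participant and condition. With five equal bins, your numbers would imply about 10% timeouts overall, enough to check whether they come from a few people or the hardest length differences.

If you made the replacement because a later function rejected NaNs, pass it only the answered trials. Scoring timeouts as failures is reasonable for an overall measure of correct responses within the deadline, but keep that in a separate column. Finally, rerun anything else produced since the edit, as overall accuracy and psychometric fits will have shifted too.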